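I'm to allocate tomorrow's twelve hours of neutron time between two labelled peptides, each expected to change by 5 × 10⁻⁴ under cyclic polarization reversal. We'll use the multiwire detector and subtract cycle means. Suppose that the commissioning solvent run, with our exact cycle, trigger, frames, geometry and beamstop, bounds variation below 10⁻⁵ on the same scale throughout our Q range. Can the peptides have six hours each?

A faint periodic signal, recorded in step with its stimulus, makes me pause, because a recorder's own periodic error survives any amount of summing. Wire detectors can produce one, probably in the readout, and it can spread from leaked beam to rival a low-Q signal.

For that to matter, it must be appreciable under our settings, and then it would appear in solvent too. The commissioning run uses precisely those settings and limits it to 2% of our signal. Subtracting that run would mainly add noise.

So I'll give each peptide six hours, remove its cycle mean, and fit what remains.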